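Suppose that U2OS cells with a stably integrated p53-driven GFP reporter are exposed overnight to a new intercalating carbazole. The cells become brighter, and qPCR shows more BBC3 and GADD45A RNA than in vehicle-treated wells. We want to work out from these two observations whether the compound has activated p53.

Write each increase as P + C, where P requires p53 and C does not. Intercalators that loosen nucleosomes, doxorubicin included, can supply C at integrated reporters, and at least one does so at native targets. Both readouts can therefore rise with P = 0.

Deleting p53 removes P, so measure treated minus vehicle, per cell, in parental and matched knockout lines. Surviving induction reveals C, while abolished induction shows dependence. Include bleomycin, which breaks DNA but spares nucleosomes, expecting only parental cells to respond. Laboratories disagree about C, so measure it yourself.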